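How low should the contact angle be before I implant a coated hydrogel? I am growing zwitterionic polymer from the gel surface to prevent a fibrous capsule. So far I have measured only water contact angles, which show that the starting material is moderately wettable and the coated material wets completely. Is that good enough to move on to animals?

Complete wetting may mean you have grown a rough, micrometre-thick layer, which can scar far worse than uncoated gel. Compare coated and bare samples by optical profilometry at identical settings. If roughness has risen severalfold, start again with one sacrificial initiator molecule in solution per ten monomers. The resulting short brush stays smooth and can prevent encapsulation while hardly shifting the contact angle, so confirm its presence by surface elemental analysis. Roughness is the likely culprit, although that is unproven, and you should include bare implants when you measure capsules.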